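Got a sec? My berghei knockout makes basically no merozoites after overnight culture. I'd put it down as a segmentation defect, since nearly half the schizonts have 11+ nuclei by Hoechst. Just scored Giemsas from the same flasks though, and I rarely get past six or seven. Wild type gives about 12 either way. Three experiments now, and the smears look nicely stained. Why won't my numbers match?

My best bet is that your knockout segregates its chromosomes but fails the final nuclear division, which normally accompanies segmentation. Plasmodium chromosomes separate inside an intact envelope, so one undivided nucleus can show as two Hoechst spots but one Giemsa body. That fits six or seven against 11 or more. Wild-type counts agree because each merozoite nucleus holds one genome.

The main alternative is that Giemsa is undercounting, which would fit a pure segmentation defect. In an unsegmented schizont, separate nuclei can crowd together and merge, however good the stain. Fragmenting nuclei in dying parasites can also give extra spots. Less likely, you're scoring different cells, because fragile mutant schizonts burst on smearing or the brightest ones catch your eye under fluorescence.

The quickest check is to count the same cells both ways. Stain a methanol-fixed smear with 1 µg/ml Hoechst for 10 minutes, mount in PBS and take z-stacks of about 30 schizonts near a scratched landmark. Float off the coverslip, stain with Giemsa and find them again. Include wild type, and skip multiply infected cells.

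Up to about two evenly sized foci per Giemsa body fits a failed final division, though even sharp DNA images can't show whether they share an envelope. If the spots are ragged or very uneven, suspect fragmentation, and sample at about 16, 20 and 24 hours to see whether they only appear late, as degeneration would. Add 26 and 28 hours to check for delayed division. If the counts now agree, it was sampling or preparation, so smear gently before any purification and score every parasite in consecutive fields.

Measure total Hoechst intensity too, by flow cytometry or in those stacks, keeping exposures identical and unsaturated. Wild-type DNA content suggests replication finished, while about half points to an earlier problem. That's worth knowing, since over half your mutant schizonts fall short of 11 even by Hoechst.

For now, report Giemsa nuclei and Hoechst foci separately, in the same bins (2 to 5, 6 to 10, over 10), and describe the pattern as consistent with arrest before the final nuclear division. To settle it, you'll want to see the membranes. Stain for MSP1 or GAP45, which should outline each merozoite in wild type but could look incomplete or disorganised with either defect. Electron microscopy, or expansion microscopy with a stain that shows the nuclear envelope, should reveal whether the nuclei have divided.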